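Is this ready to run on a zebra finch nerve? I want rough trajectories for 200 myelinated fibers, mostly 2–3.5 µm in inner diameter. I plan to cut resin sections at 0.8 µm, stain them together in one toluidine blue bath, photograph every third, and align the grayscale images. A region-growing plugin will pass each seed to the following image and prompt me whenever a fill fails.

Best answer: Staining differences between batches are the usual concern with intensity-based fills, but your single bath takes care of those.

I would look instead at how far the program has to carry a position between one view and the next. Any procedure that searches for a small target where it last saw it becomes less reliable as the views move apart. Taking fewer steps then saves interruptions only if the chance of failing at each grows more slowly than the number of steps shrinks.

Your targets are narrow axon interiors, and your step is 2.4 µm. On the limited evidence available, myelinated axons below about 4 µm lose that trade: expect roughly 45% more corrections than at 0.8 µm, probably because slight wandering or misalignment puts the seed outside them. For finch nerve and your plugin this is a suspicion, but you could be saving photographs only to answer more prompts.

So change the default to every section, even for rough trajectories, and make any skipping earn its place in a pilot. Photograph a short stretch completely, with about ten pixels across an axon. Trace the same fibers through every image, every second and every third, including the smallest in their true proportion. Inspect the paths for jumps to neighbors, which may raise no prompt. Then compare total stops over the same nerve length, rather than stops per image. If the thinned series give higher totals, run the whole nerve at 0.8 µm.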